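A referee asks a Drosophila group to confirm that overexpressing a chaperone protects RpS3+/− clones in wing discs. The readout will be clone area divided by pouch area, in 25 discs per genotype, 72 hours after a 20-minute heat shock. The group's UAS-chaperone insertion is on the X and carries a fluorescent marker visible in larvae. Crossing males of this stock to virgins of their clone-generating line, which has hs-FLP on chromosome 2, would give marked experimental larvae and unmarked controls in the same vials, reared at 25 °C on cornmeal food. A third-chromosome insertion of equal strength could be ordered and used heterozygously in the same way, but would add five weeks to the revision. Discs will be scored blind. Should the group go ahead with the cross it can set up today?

Sibling controls are attractive because they share food, crowding and heat shock, but they work on the assumption that the insertion segregates independently of anything else that matters. Let us follow this one. A father gives his X to every daughter and his Y to every son, so all our marked larvae will be female and all our controls male. Having hs-FLP on chromosome 2 spares us a difference in its dosage, but leaves chaperone expression completely confounded with sex.

Does dividing by pouch area rescue us? It corrects for females having larger discs, but we are measuring how a disadvantaged clone grows and survives among its neighbours. The sexes differ in growth regulation and developmental timing, and could differ in the strength of competition. We cannot say that this will mimic protection, but we could not exclude it either. Blind scoring and 25 discs per genotype would only measure the confounded difference more reliably.

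The third-chromosome insertion would give us both genotypes in each sex, at a cost of five weeks. We can get a same-sex comparison sooner by crossing the same virgin line to males lacking the insertion. That gives up shared vials, but vial variation can be handled by replication, whereas the original cross contains no control females at all.

So the group should start today, though not with that cross alone. We add a parallel cross using males of the closest available genetic background without the UAS insertion, and compare daughters with daughters. We also spread each cross over several density-matched vials, heat-shocked together, so that no single vial drives the result. The sex confound in the original design is certain, and we can be confident that this version answers the referee without the wait.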